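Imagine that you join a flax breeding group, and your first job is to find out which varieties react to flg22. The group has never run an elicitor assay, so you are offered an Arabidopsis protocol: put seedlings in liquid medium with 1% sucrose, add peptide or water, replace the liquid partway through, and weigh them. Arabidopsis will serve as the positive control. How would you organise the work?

What catches a specialist's eye is that the protocol is moving to a new species while its positive control stays in the old one. Arabidopsis can tell you that the peptide is active. It cannot tell you that the conditions suit flax.

We know this matters in breadseed poppy. In refreshed sucrose medium, most responsive cultivars look insensitive. Take away both the sucrose and the refreshing, and they reliably end up about a quarter lighter than controls. Perhaps sugar masks the response, or perhaps refreshing weakens it or adds noise. That is unresolved, as is whether flax behaves similarly. So you compare the two protocols.

Take the poppy setup as your starting point. Grow seedlings for two to five days on solid Murashige and Skoog medium, or MS, with vitamins and 1% sucrose, under sixteen-hour days at 23–25 °C. Move them into 24-well plates with 500 microlitres of liquid MS with vitamins per well. One set gets 1% sucrose and the usual replacement. The other gets no sucrose and no replacement. Within each set, give five micromolar flg22 or water. After five to seven days, weigh at least eight seedlings per treatment, compare each variety with its own water control under the same protocol, and repeat independently.

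Should you need to isolate the sugar's role, test peptide and water with and without sucrose, at equal MS strength, refreshing neither.

What if growth never responds? Look for a reactive oxygen burst. In poppy, luminol on adult leaf discs and Amplex Red on seedling roots both work, whereas callose staining and luminol on whole sucrose-grown seedlings miss the response. You would have to check those readouts in flax too.

Run both protocols before labelling any variety, then screen the collection with whichever shows reproducible inhibition.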